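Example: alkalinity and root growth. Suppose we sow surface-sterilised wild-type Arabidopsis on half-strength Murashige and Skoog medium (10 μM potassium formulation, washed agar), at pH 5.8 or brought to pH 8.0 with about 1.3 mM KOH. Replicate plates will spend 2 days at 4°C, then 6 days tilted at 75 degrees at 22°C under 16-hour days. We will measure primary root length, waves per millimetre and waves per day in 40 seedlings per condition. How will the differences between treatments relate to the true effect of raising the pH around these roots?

KOH delivers one potassium ion with every hydroxide. In ordinary half-strength MS, with about 10 mM potassium, another 1.3 mM would matter little. Here it raises potassium from 10 μM to about 1.31 mM, roughly 130-fold, so the pH 5.8 seedlings are potassium-starved while the pH 8.0 seedlings are adequately supplied.

The differences will therefore combine alkalinity with relief from starvation. Added potassium should favour elongation, masking or even reversing alkaline inhibition. Both waving measures depend on how the root grows, so neither isolates pH. We should add about 1.3 mM KCl to the pH 5.8 medium or, to keep potassium low in both, use a potassium-free base and match its cation.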